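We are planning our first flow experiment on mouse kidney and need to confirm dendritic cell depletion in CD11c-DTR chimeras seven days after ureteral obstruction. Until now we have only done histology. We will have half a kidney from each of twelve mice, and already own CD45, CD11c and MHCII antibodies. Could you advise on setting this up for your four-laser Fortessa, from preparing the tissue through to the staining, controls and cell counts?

The Fortessa will handle this easily, but extend your panel, because kidney macrophages also express CD11c and MHCII. Add a fixable viability dye, CD64, F4/80, CD26, CD11b and XCR1. Leave FITC free for the GFP reporter, and check the filters before ordering.

Harvest 24 hours after the last toxin dose, perfuse with cold PBS, decapsulate and weigh each half. Mince and shake in 3 ml RPMI with 1 mg/ml collagenase IV and 0.1 mg/ml DNase I for 30 to 40 minutes at 37°C. Strain at 70 µm, lyse red cells and skip gradients, which lose cells.

Take a known fraction, stain for viability in PBS, block Fc receptors and add antibodies for 25 minutes at 4°C. Wash, refilter and add counting beads. Aim for 100,000 live CD45+ singlets, gating DCs as CD11c+MHCII+CD26+ and CD64-low. Multiply DC events by beads added over beads acquired, then divide by the fraction stained and tissue weight.

Compare against obstructed, toxin-treated wild-type marrow chimeras, or vehicle-treated DTR chimeras if those are unavailable, and take spleens to confirm toxin activity. Bring unstained kidney, single-stain compensation controls and fluorescence-minus-one controls for CD11c, CD64 and CD26. Above all, rehearse on a spare obstructed kidney, since fibrotic tissue digests less readily and is highly autofluorescent.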